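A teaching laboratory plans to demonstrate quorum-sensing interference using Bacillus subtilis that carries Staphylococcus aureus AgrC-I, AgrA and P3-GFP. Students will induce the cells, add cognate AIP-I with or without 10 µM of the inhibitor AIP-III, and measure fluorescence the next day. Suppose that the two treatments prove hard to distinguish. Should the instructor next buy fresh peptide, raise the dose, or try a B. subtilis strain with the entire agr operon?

All three options assume that an interaction known from one species has been faithfully reproduced in a second. Yet a pathway in a new host may idle at a different level, and a molecule that silenced it may stimulate it. Troubleshooting the reagents then costs time without touching the problem.

Both changes occur in this receiver. Basal AgrA activity can make induced cells so bright that AIP-I barely doubles the signal. Moreover, AIP-III by itself produces about 70% of that increase, a reversal that remains unexplained. Even if it displaced AIP-I completely, little dimming would be expected, and the instructor might wrongly decide that the peptide was faulty or the native inhibition doubtful.

Because neither the direction nor the extent of a native response is guaranteed in B. subtilis, the next move is to choose an inhibitor by its behaviour in that host. Fresh or additional AIP-III is unlikely to help, and it does not inhibit the whole-operon strain either. Try AIP-II, which alone takes this receiver below vehicle. Pilot it at 10 µM, by itself and against a dilution series of AIP-I, with uninduced and vehicle controls, reading fluorescence per OD600. If background remains high, titrate the inducer downward, rechecking growth and the AIP-II response at each level. Give the class the combination that most clearly separates AIP-I alone from AIP-I plus AIP-II.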